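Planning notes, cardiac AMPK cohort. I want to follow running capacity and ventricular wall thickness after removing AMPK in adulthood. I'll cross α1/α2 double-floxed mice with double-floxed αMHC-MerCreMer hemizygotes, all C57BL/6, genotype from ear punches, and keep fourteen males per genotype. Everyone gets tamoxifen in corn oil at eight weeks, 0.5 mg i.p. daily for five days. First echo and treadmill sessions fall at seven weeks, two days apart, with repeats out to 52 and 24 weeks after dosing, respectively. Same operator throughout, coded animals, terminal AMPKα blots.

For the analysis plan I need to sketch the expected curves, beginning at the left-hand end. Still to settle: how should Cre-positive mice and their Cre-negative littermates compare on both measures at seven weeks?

At seven weeks of age, the mice are still a week away from tamoxifen. Floxed alleles function normally until recombined, and MerCreMer is held in the cytoplasm without its ligand, so both groups should have essentially normal cardiac AMPK. They should therefore run equally well and have the same wall thickness.

That could fail if the Cre were leaky enough to remove AMPK beforehand, which would also undermine the adult-onset design. Some tamoxifen-independent recombination does occur with αMHC-MerCreMer, but in young mice I would expect it in roughly a few percent of cardiomyocytes at most, depending on the locus. A cell must also recombine all four alleles to lose AMPK completely. To shift a whole-heart or whole-animal measurement, deletion would have to affect a substantial share of the myocardium and already be impairing it. Scattered recombined cells in an otherwise normal ventricle would have an effect well below the ordinary variation in echo and treadmill readings.

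The transient cardiac dysfunction associated with this driver follows tamoxifen activation, so it cannot affect these first sessions. The groups also share sex, age, background and operator, and the animals are coded.

I will draw both genotypes from the same starting point on both plots, with overlapping scatter at values typical of healthy young C57BL/6 males. For diastolic wall thickness, that means roughly 0.6 to 0.8 mm, while absolute running distance will depend on the treadmill protocol. With fourteen per group, the means will differ a little by chance, especially for running. Each animal's seven-week value will enter the analysis as its baseline covariate, and any separation between the curves belongs after dosing. At seven weeks, Cre-positive and Cre-negative littermates should be indistinguishable on both measures.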